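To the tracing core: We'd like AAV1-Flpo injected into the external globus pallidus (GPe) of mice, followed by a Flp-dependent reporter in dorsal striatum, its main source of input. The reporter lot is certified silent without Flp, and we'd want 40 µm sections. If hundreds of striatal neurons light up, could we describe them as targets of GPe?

Reply: Leaky expression is the usual concern, but your lot's certification covers that. What matters more is that you'd be looking for targets in a region that projects back. A vector that moves in both directions can label either population, and abundance won't distinguish them. With AAV1, striatal cells supplying GPe could inflate your count, yet assuming that they dominate could cost you a usable method.

In rats, 7 × 10^12 vg/mL appears to label mostly recipients, for reasons unknown. Laboratories disagree, and in mice we'd treat this only as a possibility to test. Please add one group for GPe axon labeling and another for 5% FluoroGold in GPe. We'll outline striosomes by mu-opioid receptor staining and first see whether, as in rats, boutons favor matrix while retrogradely labeled cells don't. If the two patterns match, the comparison tells us nothing. If they differ, and your cells follow the boutons, you can write "putative GPe recipients".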